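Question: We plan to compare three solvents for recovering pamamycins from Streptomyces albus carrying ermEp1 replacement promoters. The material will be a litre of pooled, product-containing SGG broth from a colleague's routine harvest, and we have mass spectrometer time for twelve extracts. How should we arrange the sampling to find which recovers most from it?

Best answer: Several candidates judged under one inherited condition can be misranked if it suits them unequally. The protease caspase-8, for instance, is underrated on one of its targets in standard buffer because that reaction goes better in mild acid.

Harvest time can do this to strains like yours. Replacing native promoters with ermEp1 derivatives can delay onset from about 12 h to 24 h and add days of production, so strain comparisons need separate measurements of timing, strength and operon balance.

But that requires cultures with different production curves. Your solvents all receive the same broth, with the same amount of product in it. Mix it well, dispense twelve equal portions, extract four with each solvent, and compare the mean recoveries. The one harvest is enough.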